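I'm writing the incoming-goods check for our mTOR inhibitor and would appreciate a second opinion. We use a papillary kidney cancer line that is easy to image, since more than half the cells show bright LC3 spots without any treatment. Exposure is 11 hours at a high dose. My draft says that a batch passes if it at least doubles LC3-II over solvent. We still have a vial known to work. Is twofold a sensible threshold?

Find the direction before choosing any threshold. That spotty baseline suggests high autophagic flux, where active inhibitor can lower LC3 by speeding autophagosome removal. Your rule could reject good batches. Evidence for this is narrow, so test your working vial in at least three independent runs under your exact conditions, and derive limits from its ratios to solvent. If LC3 drops, require new batches to match that drop in both spots and LC3-II, with viable cells and loss of phospho-S6. Confirm in parallel wells that chloroquine prevents the drop, showing that it depends on lysosomes.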